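At a glance, dark clumps in a virus-infected bacterial culture suggest healthy biofilm. Yet mutants with no biofilm matrix also clump, possibly pushed together by released polymers, so their defect is masked. A calibrated size limit can exclude these clumps. In general, counting by appearance pools the target with whatever resembles it.

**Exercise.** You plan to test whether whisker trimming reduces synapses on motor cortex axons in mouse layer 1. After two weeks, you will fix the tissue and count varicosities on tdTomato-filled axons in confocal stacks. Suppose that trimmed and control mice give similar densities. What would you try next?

**Solution.** A varicosity, like a clump, is recognised without testing its composition, so impostors can prop up the total. Swellings without synapses could disguise a real loss, as could the disappearance of synapses between swellings, which were never counted. "No effect" would be premature.

The bacterial remedy doesn't carry over: larger swellings are more often synaptic, but no size ensures it. A universal correction is also unsafe, because results across labs are inconsistent. Instead, check axons from both groups by correlated volume electron microscopy. Determine p, the synaptic fraction of varicosities, and s, the fraction of presynaptic sites visible as varicosities, then compare densities multiplied by p/s. Until then, report raw varicosity densities and show how the comparison shifts across stated values of both fractions.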